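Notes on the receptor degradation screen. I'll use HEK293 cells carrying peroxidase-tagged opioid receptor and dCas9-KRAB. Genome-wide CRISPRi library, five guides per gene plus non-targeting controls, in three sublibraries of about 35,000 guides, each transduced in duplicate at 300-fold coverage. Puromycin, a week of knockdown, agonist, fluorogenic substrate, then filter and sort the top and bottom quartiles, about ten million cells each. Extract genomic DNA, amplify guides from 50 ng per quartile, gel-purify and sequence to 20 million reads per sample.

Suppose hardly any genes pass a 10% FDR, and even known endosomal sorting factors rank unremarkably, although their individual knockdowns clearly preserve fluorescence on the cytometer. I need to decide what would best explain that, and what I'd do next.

Since individual knockdowns preserve fluorescence, I know the reporter and CRISPRi can work, so I want to find where the pooled experiment loses that information. My first thought is a bottleneck in the cells. But 300-fold coverage is about ten million transduced cells per sublibrary, and ten million sorted cells gives nearly 300 per guide in each quartile. Losses during selection or growth would have to cut that roughly tenfold or more to hide strong hits, and nothing suggests they do. Twenty million reads, about 570 per guide, is also ample.

Then I reach the PCR input. A diploid human genome weighs about 6.6 pg, and HEK293 cells are nearer triploid, so 50 ng represents roughly 5,000 to 7,500 cells. With one integrated guide per cell and 35,000 guides, that is only 0.15 to 0.2 template molecules per guide. At least 80% of guides would be absent from each reaction, and most of the remainder would start from one molecule. A typical gene would have about one of its five guides represented in a quartile, usually a different one in the opposite quartile. Sequencing would simply reread those few molecules thousands of times, making the top-to-bottom ratios mostly chance.

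So the best explanation is the 50 ng input, which discards over 99.9% of the sorted material. I'd confirm this in the counts, expecting mostly zeros, including among non-targeting controls, and poor overlap between duplicates. Then I'd return to the remaining genomic DNA and amplify essentially all of it, roughly 65 to 100 µg per quartile, across parallel 100 µL reactions of about 2 to 5 µg each, pooling them before gel purification and sequencing. Deeper sequencing of the existing amplicons cannot help, but I'd only need to repeat the screen if the DNA were gone. I'd expect the known sorting factors to rise once representation is restored.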